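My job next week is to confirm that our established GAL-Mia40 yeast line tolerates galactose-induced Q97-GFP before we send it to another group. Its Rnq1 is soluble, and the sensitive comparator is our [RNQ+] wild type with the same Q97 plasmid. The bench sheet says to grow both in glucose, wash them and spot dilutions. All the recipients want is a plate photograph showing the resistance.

Two GAL-driven genes in one cell make me think about the preculture. If I were putting a suppressor into fresh [RNQ+] cells and inducing it together with Q97, going straight from lactate to the plate would give only scattered colonies. For that job I would give the cultures, empty vector included, a night in galactose first.

But this line's Rnq1 is already soluble, and in that state GAL-Mia40 cells grow when spotted straight from glucose. There is no hidden rescue for an extra night to bring out. Much of the resistance comes from the Rnq1 state itself, which is fine, because I am being asked to show that the line is resistant and nothing about how Mia40 acts.

So the bench sheet stands. I'll wash both cultures, bring them to the same density, and spot tenfold dilutions on selective galactose and glucose plates at 30°C. Growth of the line on galactose beside an inhibited wild type is the confirmation, and I'll send that photograph with the strain description.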